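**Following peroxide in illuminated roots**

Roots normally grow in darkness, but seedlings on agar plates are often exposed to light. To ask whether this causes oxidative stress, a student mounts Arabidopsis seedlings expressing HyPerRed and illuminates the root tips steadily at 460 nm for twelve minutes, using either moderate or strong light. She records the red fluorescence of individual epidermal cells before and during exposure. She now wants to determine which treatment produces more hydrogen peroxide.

A hasty reading of brightness could rank the treatments backwards and even suggest that light removes peroxide. The stimulus also bleaches HyPerRed, and this mounting loss can overwhelm the gain from oxidation, which is limited to about twofold. Raw traces then hold level for a couple of minutes before sinking, fastest under strong light, although peroxide is increasing.

The measurement therefore requires seedlings carrying the peroxide-insensitive C199S variant, imaged identically under each treatment. First express every cell's median fluorescence as a fraction of its pre-exposure value. Next divide each sensor cell's fraction by the average C199S fraction for that moment and intensity. If, for illustration, the sensor retains 0.65 and the control 0.50, the quotient is 1.3. The evidence for peroxide lies in the smaller loss. Plot the mean quotient and its uncertainty alongside both uncorrected traces.

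This calculation assumes that the two proteins bleach alike, and it yields relative changes rather than concentrations. The timing has only limited support, from yeast, so establish it for roots from your own recordings.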